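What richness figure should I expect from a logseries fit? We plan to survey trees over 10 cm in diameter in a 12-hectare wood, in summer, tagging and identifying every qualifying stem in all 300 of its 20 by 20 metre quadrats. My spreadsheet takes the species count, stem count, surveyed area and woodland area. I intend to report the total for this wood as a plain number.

Best answer: Double counting along quadrat edges might concern people, but your tags prevent it.

Scaling from a surveyed area to a total often hides uncertainty, because the answer includes things nobody saw. With only 1% surveyed, even Fisher's variance, which levels off at α ln 2, gives a standard error three to five times too small. That problem needs unsurveyed ground, though, and your 300 quadrats of 0.04 hectares cover all 12 hectares.

So expect to get your own count back. The spreadsheet solves s = α ln(1 + n/α) from s species and n stems, then evaluates the same expression for the whole wood, which holds those same n stems. The estimated number of unseen species is zero. Go ahead and report the plain number, stating the survey year and the diameter limit.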